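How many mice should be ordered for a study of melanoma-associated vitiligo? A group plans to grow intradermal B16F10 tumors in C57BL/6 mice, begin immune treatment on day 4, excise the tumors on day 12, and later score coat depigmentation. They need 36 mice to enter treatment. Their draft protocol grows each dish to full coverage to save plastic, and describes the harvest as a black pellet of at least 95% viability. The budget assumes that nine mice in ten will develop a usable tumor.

Let p be the probability that an injected mouse has a tumor exceeding 2 mm on day 4. Injecting N mice gives an expected Np eligible animals, so N = 36/p.

Now consider what determines p. A dose of 2 × 10^5 viable cells fixes how many are alive, while their ability to establish depends on culture history. Crowded B16F10 becomes black and dendritic and forms tumors less well, without necessarily losing viability. The draft therefore cannot assume p = 0.9. Ordering extra mice is a poor remedy, because weaker tumor growth also means poorer vitiligo induction.

It follows that the culture must be fixed before the arithmetic. Replace blackened cells with a new thaw, hold all three to five passages under 80% confluence, and accept only gray-to-white pellets.

With sound injections, p = 0.9 becomes reasonable, giving N = 40. That yields 36 only on average, so add a margin for chance and for mice excluded for dark shaved skin. No dependable conversion from color to p exists, so update p from your own day-4 measurements.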